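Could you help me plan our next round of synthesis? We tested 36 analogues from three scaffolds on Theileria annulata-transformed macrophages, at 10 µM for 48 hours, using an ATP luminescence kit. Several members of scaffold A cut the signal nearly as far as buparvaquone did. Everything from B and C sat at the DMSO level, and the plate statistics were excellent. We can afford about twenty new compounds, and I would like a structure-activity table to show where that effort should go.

Most people would rank the analogues by ATP loss, expand A and abandon the others. That could discard your best chemistry. The luminescence comes mainly from macrophages, which can keep multiplying for days after losing about as much parasite as buparvaquone removes. Meanwhile, optimizing A on this signal could just give you a better host poison. Good plate statistics resolve neither issue, and growth curves would have the same blind spot.

Here is what I would do before ordering reagents.

1. Enter B and C as having no effect on host ATP, with antiparasitic activity undetermined.
2. Retest all 36 at 10 µM for 48 hours beside DMSO and 50 ng/mL buparvaquone. Including the ATP negatives matters more than anything else in this plan.
3. Stain with DAPI and an antibody to H3K18me1 to mark parasite nuclei. Add a schizont surface antibody if you have one.
4. Record host numbers and parasite nuclei per macrophage, covering at least 50 cells per condition in each of three experiments. Scoring cells merely as infected or uninfected would hide partial losses.
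5. Compute 1 − (treated nuclei per cell / DMSO nuclei per cell), and plot it against host count relative to DMSO.
6. Accept analogues whose reduction exceeds three standard deviations of the DMSO controls, whatever the host count. Those leaving host numbers intact are host-sparing hits. Test those lowering both counts for toxicity on uninfected cells.
7. Confirm hits at lower concentrations and in a second infected line, using DAPI or the surface stain to verify that the schizont itself has diminished.

Build your table from parasite reduction, with toxicity in a separate column, and allocate the twenty compounds accordingly. B and C may still fail. Host-sparing activity rests on limited culture evidence, and its frequency is unknown, but these counts will settle it for your scaffolds.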